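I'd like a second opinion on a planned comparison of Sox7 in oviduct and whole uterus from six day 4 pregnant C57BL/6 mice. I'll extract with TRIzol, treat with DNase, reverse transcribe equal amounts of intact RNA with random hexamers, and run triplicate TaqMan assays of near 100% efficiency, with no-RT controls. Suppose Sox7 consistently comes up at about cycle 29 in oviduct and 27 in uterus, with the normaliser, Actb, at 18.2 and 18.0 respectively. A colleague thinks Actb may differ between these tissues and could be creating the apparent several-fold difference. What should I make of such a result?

Let's start with what the instrument measures. Each threshold cycle reflects how much target cDNA entered the well, and at near 100% efficiency one cycle is a factor of two. Sox7 appears two cycles earlier in uterus, giving fourfold more before any normalisation. Actb appears 0.2 cycles earlier, or about 1.15-fold more. Correcting for that leaves 1.8 cycles, or about 3.5-fold.

Your colleague's concern is reasonable in principle, since Actb can vary with tissue and hormonal state. But what would we see if Sox7 were really equal and Actb were creating the difference? With equal RNA input, Sox7 would appear at the same cycle in both tissues, and Actb would differ by nearly two cycles. We see the opposite. To rescue the objection, we would need oviduct RNA to be overestimated or reverse transcribed poorly by about fourfold, while its true Actb level happened to be about 3.5-fold higher and concealed the loss. That coincidence is unlikely with intact RNA handled identically across six mice.

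Could something else supply the Sox7 signal? Genomic DNA could, but DNase treatment and clean no-RT controls would exclude a meaningful contribution. The TaqMan probe makes primer dimers an unlikely source, and cycles 27 to 29 are normally well within the quantitative range.

We should read this as roughly 3.5-fold more Sox7 transcript in whole uterus than in oviduct on day 4, or about fourfold per unit of total RNA. Actb is slightly shrinking the difference, and a second reference gene would probably only refine it. Because these are whole tissues and Sox7 is expressed in endothelium, the difference could reflect more expressing cells as well as more transcript per cell, but the tissue-level comparison stands.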